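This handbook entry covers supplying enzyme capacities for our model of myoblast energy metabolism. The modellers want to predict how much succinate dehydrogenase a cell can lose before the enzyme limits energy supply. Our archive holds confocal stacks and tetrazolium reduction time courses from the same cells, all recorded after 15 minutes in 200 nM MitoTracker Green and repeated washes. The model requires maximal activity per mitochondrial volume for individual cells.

A model fitted directly to the archive would probably predict too little enzyme reserve. MitoTracker Green can diminish maximal activity even after washing and with an artificial electron carrier present.

1. Withhold archived rates from the fit, because no general factor corrects them.
2. Assay stained and unstained sister cultures to establish native capacity and the shortfall. Evidence for inhibition is sparse and may not carry over to myoblasts.
3. Label fresh cultures with matrix-targeted GFP for 24 hours, because it appears to leave activity intact. Verify this with 20–30 imaged cells and a matching unlabelled group.
4. Remeasure mitochondrial volume over cell volume from 0.5 µm slices. GFP densities exceed MitoTracker densities, so mixing labels would create false differences.
5. Record tetrazolium reduction in those cells at 570 nm, subtracting the succinate-free slope to remove background.
6. Compute (net ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm × volume density). Confirm that optical density (OD) scales with slice thickness before using that as path length.
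7. Send the label and assay conditions with the values, because they describe capacity under those conditions and do not measure respiration.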